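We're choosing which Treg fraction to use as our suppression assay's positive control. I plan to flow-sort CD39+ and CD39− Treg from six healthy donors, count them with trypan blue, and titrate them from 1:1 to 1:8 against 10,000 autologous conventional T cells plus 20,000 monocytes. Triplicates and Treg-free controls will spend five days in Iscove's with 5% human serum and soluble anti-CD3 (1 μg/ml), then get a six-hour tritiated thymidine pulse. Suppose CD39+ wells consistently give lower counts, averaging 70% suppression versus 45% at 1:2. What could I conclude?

A sorted Treg experiences pressure, shear and a wait in a collection tube before reaching the well. Trypan blue excludes cells already dead, but misses those about to die. If CD39− cells were more fragile, their effective dose would be lower. Yet both fractions undergo the same handling, and closing a gap of 70% versus 45% would probably require roughly a twofold difference in surviving cells. Nothing here suggests such selective loss.

Once plated, the cells settle among monocytes, which display anti-CD3 and supply costimulation. Responders begin making IL-2, and the Treg are activated alongside them, so suppression operates while responders commit to division. By day five, could weakly suppressed wells have exhausted their medium and passed their peak? With only 10,000 starting responders in rich medium, that is unlikely, and it would tend to shrink the observed difference.

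During the pulse, any cell copying DNA takes up thymidine. The CD39− fraction may contain more activated conventional cells, which could add counts. To explain the whole gap, those 5,000 added cells would have to contribute a quarter of the Treg-free signal while under suppression. A partial contribution is plausible, but a well-gated Treg population proliferates poorly, and such contamination would only make that fraction a worse control.

The supported conclusion is that the CD39+ fraction gives stronger net suppression per viable cell plated in this assay, making it the better positive control, with 1:2 a reasonable working ratio. This does not establish that CD39 enzyme activity causes the difference, since CD39 also marks activated, memory-like Treg.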